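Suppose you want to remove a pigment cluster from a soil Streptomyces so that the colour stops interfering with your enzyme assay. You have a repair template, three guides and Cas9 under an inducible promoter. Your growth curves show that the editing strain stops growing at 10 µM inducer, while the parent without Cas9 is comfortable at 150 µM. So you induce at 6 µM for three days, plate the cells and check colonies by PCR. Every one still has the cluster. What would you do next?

Most people would order new guides. But 6 µM may simply supply too little Cas9. Your growth curves measured what cells tolerate continuously, and editing only requires them to survive a brief exposure. So grow them uninduced, wash them, and give about five times the arresting dose, here 50 µM, for one generation. Then let them recover on inducer-free plates. Guides that gave nothing may now give deletions. The evidence is limited, so compare survival and confirmed deletions against mild induction, but try that pulse before you reject a guide.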